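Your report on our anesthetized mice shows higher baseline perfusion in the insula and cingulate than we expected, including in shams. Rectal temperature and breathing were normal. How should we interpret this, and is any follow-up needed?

This is most likely an anesthetic effect, since shams show it too. Isoflurane, if that is what you used, dilates cerebral vessels unevenly and in proportion to dose. Carbon dioxide retention can add to this despite a normal breathing rate. Both regions also lie beside major arteries, which can inflate arterial spin labeling values.

Compare groups against shams, using both absolute and whole-brain-normalized perfusion, and check that dose and time since induction matched. Bright spots tracking the arteries would suggest a vascular artifact, which a longer post-labeling delay should reduce.

Both regions also respond to pain, and a heated cradle can make the belly noxiously hot at normal rectal temperature. Any perfusion effect is unproven, but measure skin contact over the pipes at your original settings. Above about 39 °C, note the confound and warm the enclosure so the floor can run cooler.

If the groups are matched, no new experiment is otherwise needed. If these regions are primary endpoints, scan a few naive mice to exclude an effect of sham surgery, then repeat under medetomidine with about 0.5% isoflurane, ideally with carbon dioxide monitoring.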